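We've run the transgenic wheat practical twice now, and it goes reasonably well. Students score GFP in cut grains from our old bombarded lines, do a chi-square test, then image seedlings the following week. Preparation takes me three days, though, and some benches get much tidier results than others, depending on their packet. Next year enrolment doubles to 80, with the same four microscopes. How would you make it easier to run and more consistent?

I'd cut down to one or two proven lines and have students do the cutting. The untidy packets probably reflect multiple loci or silencing in some bombarded lines, plus ordinary sampling noise. Some lines also give dark seedlings from grains with bright endosperm, so the two weeks' results can disagree even when students score correctly.

- Use your two years of results to choose lines that gave 3:1 in both grains and seedlings. A month ahead, score and germinate 60 numbered grains per lot. Keep lots that germinate well and whose seedlings match grain by grain, since 3:1 in endosperm doesn't guarantee that.
- Give twenty groups of four 40 grains each from a well-mixed lot. Have them stand the cut tips in putty on a slide and keep the embryo halves in matching numbered wells.
- Run five rounds of ten minutes on the microscopes. Groups photograph their slide at fixed settings and count at the bench, with one positive and negative reference slide per microscope.
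- Let students sow bright and dark grains separately on damp paper, and sow one backup tray yourself. Reuse the rota for seedlings.
- Pool counts by line and tissue after each group's test, explaining that about one group in twenty will reject a true ratio by chance.

That should bring preparation nearer one day, especially if you pack several years' grain at once and store it dry at 4 °C. Start bulking now if stocks are low, as you'll need about 1,000 grains annually. Photographs of one awkward line would make a good shared discussion exercise.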